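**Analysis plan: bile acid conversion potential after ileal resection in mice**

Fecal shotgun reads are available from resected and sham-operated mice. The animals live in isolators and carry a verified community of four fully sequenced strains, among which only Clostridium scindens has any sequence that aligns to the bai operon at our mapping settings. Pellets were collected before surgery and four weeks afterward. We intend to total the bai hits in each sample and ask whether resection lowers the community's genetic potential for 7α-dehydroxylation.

**Rationale.** Totals become misleading when organisms without the pathway contribute matches. In stool from people with short bowel syndrome, baiA, baiB, baiCD, baiF and baiH can be found together where secondary bile acids are nearly absent, probably because other bacteria encode similar enzymes. Such material needs a call anchored on baiE. In these mice, every genome is known and only the producer can supply a match. Summing is therefore appropriate, and it uses more of the available reads than a single short gene would.

**Steps.**

1. We will trim adapters, discard poor reads and remove mouse sequence.
2. We will map the remaining pairs to all four genomes together at the established settings, counting each pair once.
3. We will add up the fragments assigned to the eight bai genes of C. scindens.
4. We will divide that total by the genes' combined length in kilobases and by the number of mapped bacterial pairs in millions. This value is the primary outcome.
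5. For samples without hits, we will report a detection limit. Expected fragments are approximately read pairs × carrier abundance × combined gene length / genome length. The abundance giving three expected fragments corresponds to about a 95% chance of seeing at least one.
6. We will compare groups using a negative binomial model of the summed counts, with log bacterial library size as an offset. The model will include surgery, time and their interaction, and will account for mouse and cage.
7. We will report the interaction as a fold change with its confidence interval, alongside the share of reads mapping to the whole C. scindens genome.

**Interpretation.** A lower value will mean that the pathway's carrier makes up less of the community. Any claim about the amount of deoxycholic acid produced will require chemical measurement.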